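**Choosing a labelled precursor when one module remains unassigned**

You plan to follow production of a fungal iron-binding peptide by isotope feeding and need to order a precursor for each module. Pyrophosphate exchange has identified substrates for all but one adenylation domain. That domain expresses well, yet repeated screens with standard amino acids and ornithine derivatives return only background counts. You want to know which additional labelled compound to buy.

**Possible cause.** The right compound may already be in your panel. Effectively irreversible adenylation gives no exchange signal however often you repeat it. Its prevalence is uncertain, so check forward activity before purchasing.

**Action.** Rescreen the panel by trapping the adenylate with hydroxylamine.

1. Mix enzyme (10 µM), amino acid (5 mM), ATP (10 mM), MgCl₂ (15 mM), hydroxylamine (150 mM) and Tris (75 mM) in 300 µL at pH 8. Leave for 16 hours at 30 °C.
2. Stop with 300 µL of 0.7 M HCl containing 10% ferric chloride hexahydrate and 3.3% trichloroacetic acid. Pellet the precipitate and read at 540 nm.
3. Deduct each compound's enzyme-free blank and select the highest signal clearly above the control lacking amino acid. Test acylated hydroxyornithines by mass spectrometry, because they colour iron unaided.

**Before ordering.** Load a construct bearing the phosphopantetheinylated thiolation domain and look for an intact-mass increase of n × (amino acid mass − 18.01 Da), where n counts residues. If multiples appear, lower substrate and ATP to about two equivalents to expose single loading.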